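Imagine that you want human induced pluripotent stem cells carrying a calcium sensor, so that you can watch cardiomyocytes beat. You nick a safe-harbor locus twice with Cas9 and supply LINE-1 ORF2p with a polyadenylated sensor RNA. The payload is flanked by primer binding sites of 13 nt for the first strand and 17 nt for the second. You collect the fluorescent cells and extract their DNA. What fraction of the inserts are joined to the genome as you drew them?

Most of you will trust base pairing to set the boundaries. But this enzyme has its own preference. It grips poly(A), and it forgives a mismatched primer. So the first strand can apparently begin out on the tail, dragging in everything between there and your binding site. The sensor glows anyway. You can have one end almost perfect and the first-strand end wrong half the time.

So measure the ends separately, in independent experiments. Keep molecules that are tens of bases too long or 40–80 bp too short, or you will discard the evidence. At each end, take indel-free reads over all good-quality reads. Then lay the common mistakes alongside the complete RNA to see where the extra bases came from.

Now for the design lesson: binding site length affects accuracy. Make both about thirty nucleotides, and the troublesome end can reach roughly eighty percent clean with similar efficiency. At fifty, efficiency suffers. That guidance has a narrow basis in HEK293T cells, so in your stem cells, read both junctions again and check the whole sensor with long reads.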